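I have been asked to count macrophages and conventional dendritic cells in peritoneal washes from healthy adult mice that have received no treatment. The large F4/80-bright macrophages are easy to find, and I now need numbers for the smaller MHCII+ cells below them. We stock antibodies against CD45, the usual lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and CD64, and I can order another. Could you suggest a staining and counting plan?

Order an antibody against RELMα. Among your F4/80-low MHCII+ cells, those carrying both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent dendritic cells. Calling everything CD115+ a macrophage moves dendritic cells into the wrong total. CD64 cannot separate them, and CD206 does so only partly.

Stain viability and surface markers cold to preserve CD115, then fix, permeabilize and stain RELMα. Process a fluorescence-minus-one control identically to set the cutoff.

Gate live CD45+ lineage-negative singlets, remove F4/80-high cells and Ly6C+ MHCII− monocytes, and display CD115 against CD11c for the F4/80-low MHCII+ population. For every mouse, record the double-positive count D and its RELMα+ fraction p. Your macrophage total is the CD115+ CD11c− count plus pD. Your dendritic cell total is the CD115− CD11c+ count plus (1 − p)D.

Inspect the RELMα− double-positive cells for Ly6C, since any that express it are probably maturing monocytes. The split comes from small steady-state experiments and does not guarantee purity. Testing Flt3L or CCR2 dependence would check it in your colony.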